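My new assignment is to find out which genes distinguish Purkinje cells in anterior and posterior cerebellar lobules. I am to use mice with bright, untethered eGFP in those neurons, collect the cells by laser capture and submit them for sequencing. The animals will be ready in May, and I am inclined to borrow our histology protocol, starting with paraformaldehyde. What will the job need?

Each expression profile starts as cells that I recognise on a dry slide and lift off for lysis. I therefore need fluorescence and good RNA together. The histology protocol would likely sacrifice some RNA yield and quality, yet fresh-frozen sections are often dim.

Sucrose perhaps protects the signal. Bright cortical microglia remain visible in unfixed, sucrose-treated brain after dehydration, with a section RNA integrity number (RIN) above 8. My line and cells are different, so I need a rehearsal.

I'll perfuse one mouse with 20 ml of RNase-free phosphate-buffered saline and 20 ml of 20% sucrose in the same buffer. After a cold night in 30% sucrose, the brain goes into −40 °C isopentane. My 8-µm sections will go from −80 °C directly through ethanol (70%, 95%, 100%, 100%, one minute each), xylene (twice, five minutes each) and at least an hour's vacuum. Then I'll count cells at 20× and measure RIN.

I'll revisit light fixation only if I can't find the neurons. Clear cells and a RIN of about 8 upwards mean May's brains stay unfixed.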